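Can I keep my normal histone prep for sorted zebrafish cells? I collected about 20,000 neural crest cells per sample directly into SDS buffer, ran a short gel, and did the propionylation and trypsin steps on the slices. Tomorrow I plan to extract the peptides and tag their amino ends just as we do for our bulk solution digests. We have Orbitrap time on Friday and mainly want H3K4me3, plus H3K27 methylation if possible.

Assuming your tag is phenyl isocyanate at 1% for an hour, you should change that step. It only partly labels peptides from slices, and something as faint as H3K4me3 can disappear when split between tagged and untagged forms. I wouldn't bet on simply leaving the tubes longer.

Make a fresh **5% stock** in the fume hood, using 5 µl of reagent and 95 µl of acetonitrile. Pull the peptides out with 50% and then pure acetonitrile, skipping formic acid. Evaporate to below 3 µl, top up to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate (pH 8.5). Now add **3 µl of stock and give it 90 minutes at 37 °C**. Finish with 8 µl of 1% TFA, dilute, and desalt.

The recipe rests on one lab's experience, so rehearse on a disposable slice. Set N-terminal +119.0371 Da as variable and see how much untagged signal remains.

Your cell count should support many common marks, but complete coverage of the K27/K36 peptide needs nearer 100,000 cells, however well you label.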